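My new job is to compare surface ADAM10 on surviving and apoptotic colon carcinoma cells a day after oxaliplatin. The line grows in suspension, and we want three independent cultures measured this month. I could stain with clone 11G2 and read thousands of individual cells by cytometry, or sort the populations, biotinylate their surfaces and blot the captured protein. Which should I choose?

Cytometry is quicker, but it assumes that one patch of the protein is equally exposed in both states. Whenever something lies across a probe's landing place, signal drops without any material leaving. Amyloid fibrils grown with an amphipol polymer are like that: they can be plentiful while their reporter dye stays dim, possibly because polymer blocks the grooves where it binds.

For me, the covering would be the dying cell's own membrane, with phosphatidylserine newly on its outer face. I'd underestimate the apoptotic population and might credit oxaliplatin with clearing ADAM10.

Apoptotic T cells lose nearly all 11G2 staining while shedding more through ADAM10, probably because that lipid draws the recognised domain down to the membrane. I can only suspect this in carcinoma cells, but it means that 11G2 alone can't settle a live-versus-apoptotic comparison.

I'll take the second route, since denaturing removes the protein from its membrane. I'll sort dye-excluding cells by annexin V, biotinylate equal numbers on ice and blot for mature ADAM10, including a no-biotin sample and checking for cytosolic contamination. A spare aliquot gets 11G2. Similar decreases would support real loss, whereas a much steeper fall by cytometry would support masking.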